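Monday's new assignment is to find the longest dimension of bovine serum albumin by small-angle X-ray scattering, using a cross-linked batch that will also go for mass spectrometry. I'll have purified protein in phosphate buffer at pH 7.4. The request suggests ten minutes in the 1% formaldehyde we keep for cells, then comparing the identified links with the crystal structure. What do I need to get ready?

I need a different reagent. In purified albumin solutions, 1% formaldehyde produces aggregates within ten minutes, so my length would come out too large. Most links could still fit the crystal structure and falsely reassure me. Bis(sulfosuccinimidyl)suberate, or BS³, preserves albumin's overall shape at 1 mM. I'll dissolve it fresh in my phosphate buffer, react for 30 minutes, and quench with 20 mM Tris-HCl at pH 8. I'll also measure an untreated portion, and take the length from the cross-linked batch once the two scattering curves agree.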